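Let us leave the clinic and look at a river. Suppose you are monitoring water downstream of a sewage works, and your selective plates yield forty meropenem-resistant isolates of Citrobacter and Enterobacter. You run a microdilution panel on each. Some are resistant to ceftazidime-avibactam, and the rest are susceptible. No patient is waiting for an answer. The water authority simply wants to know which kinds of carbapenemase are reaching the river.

Run carbapenemase PCR on all forty, and include NDM, VIM and IMP whatever the panel says. It is tempting to save those three targets for the resistant group, since they are metallo-enzymes and avibactam leaves them untouched. However, their metal is zinc, and standard broth can be poor enough in it that a strain with a functional enzyme still reads as susceptible. Running the plate again will not cure that.

How many carriers would the shortcut lose? Possibly none, possibly a sizable minority. It depends on the collection, so work out your own figure by dividing susceptible carriers by all carriers.

When you meet a susceptible carrier, hold off on the explanation, because PCR can also detect a gene that no longer works. Check activity with the EDTA-modified carbapenem inactivation test. If the enzyme is active, compare replicate MICs with and without zinc sulfate, adding several concentrations from about 0.07 to 0.17 mM, with control strains and growth controls. Support for this comes from only a few isolates, so treat those MICs as exploratory. An unchanged MIC does not clear the strain.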